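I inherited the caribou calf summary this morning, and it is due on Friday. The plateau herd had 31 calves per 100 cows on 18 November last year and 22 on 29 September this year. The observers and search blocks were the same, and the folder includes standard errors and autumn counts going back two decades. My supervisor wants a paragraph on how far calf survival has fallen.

Ordinarily I would subtract and call nine a minimum drop, but that assumes observed ratios only fall through autumn. They can rise while calves die, possibly because early flights miss mothers still apart from the big groups. That mechanism is unproven, so I need our own slope. I will regress past ratios on day and year, separating growth from decline. With daily slope b, the drop becomes 9 − 50b. I will try both confidence limits, even if b is nonsignificant, and add sampling error. If zero remains plausible, I cannot claim survival fell.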